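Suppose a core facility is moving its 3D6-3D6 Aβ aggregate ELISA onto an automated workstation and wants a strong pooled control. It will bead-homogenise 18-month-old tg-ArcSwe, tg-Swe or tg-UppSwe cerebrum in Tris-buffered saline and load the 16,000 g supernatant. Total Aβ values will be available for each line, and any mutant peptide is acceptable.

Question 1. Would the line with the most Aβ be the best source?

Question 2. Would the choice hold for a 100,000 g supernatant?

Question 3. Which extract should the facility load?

Answer 1. A quick pick by total Aβ would discard the strongest source. The tg-UppSwe line has much less overall, but gives the most 3D6-3D6 signal after 16,000 g.

Answer 2. No. After 100,000 g, tg-UppSwe falls below both other lines. A ranking belongs to its buffer, spin and antibody pair, and changing any of them calls for a matching comparison.

Answer 3. Automation leaves all three unchanged, so the facility should load tg-UppSwe extract, mixing it during dispensing as a precaution and adding no further clarification.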